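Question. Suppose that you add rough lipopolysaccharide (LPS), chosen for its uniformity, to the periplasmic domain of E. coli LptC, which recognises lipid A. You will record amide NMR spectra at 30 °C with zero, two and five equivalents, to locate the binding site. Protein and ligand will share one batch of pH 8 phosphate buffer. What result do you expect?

Model answer. Spurious shifts from a change in pH are unlikely, since the buffers match. The weakness is that the dose counts everything added, although the ligand is poorly soluble. A protein responds only to material it can reach, so an apparent excess may leave most sites empty. Five equivalents of rough LPS may therefore move no peaks, and a true binder would be scored as inactive. With E. coli transport proteins, this can happen even in detergent.

Start instead with smooth LPS. Its O-antigen improves dispersal in water, which helps even a protein that touches only lipid A. Titrate without detergent from about 0.1 mg/mL, comparing intensities with the LPS-free spectrum before each addition, because some other proteins lose whole domains' signals at 0.2–0.5 mg/mL, probably by binding micelles. If intensities hold, continue to about 0.8 mg/mL, and expect small, mappable shifts without saturation.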